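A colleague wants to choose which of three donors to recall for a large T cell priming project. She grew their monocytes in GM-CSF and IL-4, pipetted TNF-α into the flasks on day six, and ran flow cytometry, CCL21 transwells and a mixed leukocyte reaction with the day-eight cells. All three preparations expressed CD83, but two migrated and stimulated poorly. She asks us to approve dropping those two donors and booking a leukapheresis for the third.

The booking should wait, because these cells matured with IL-4 still in the flask. When TNF-α is the sole stimulus, IL-4 restrains CCR7 expression, chemotaxis and the ability to activate T cells. Its impact varies by donor, so her ranking may partly reflect sensitivity to IL-4. CD83 does not settle the matter, as such cultures favor cells that carry it without CCR7 or CD25.

She should repeat the differentiation and divide each donor's harvest, including the nonadherent cells. One portion follows her original routine. The other is pelleted, washed two or three times in ample cytokine-free RPMI and moved to new RPMI with 10% serum, where the only added cytokines are 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Thorough washing matters most, since carrying over as little as 1 ng/mL IL-4 depresses CCR7.

At 48 hours she should rerun the assays, correcting each portion for its own chemokine-free migration, and choose donors from the washed cultures. The effect has not been widely replicated, and the paired portions will show how much it matters here.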